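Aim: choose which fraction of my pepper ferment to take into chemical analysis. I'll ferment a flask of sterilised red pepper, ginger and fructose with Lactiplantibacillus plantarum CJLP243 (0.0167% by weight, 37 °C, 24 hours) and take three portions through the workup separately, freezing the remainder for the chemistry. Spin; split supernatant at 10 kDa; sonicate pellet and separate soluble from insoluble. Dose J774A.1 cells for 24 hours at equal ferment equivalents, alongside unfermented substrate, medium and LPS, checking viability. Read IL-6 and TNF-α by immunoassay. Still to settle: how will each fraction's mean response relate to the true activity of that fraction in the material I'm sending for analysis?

Let's draw one flask with four arrows leaving it: three to separate workups and one to the freezer. The quantity we want is the activity of each fraction in that flask.

We might worry that the three portions are not independent fermentations. Another batch could grow differently and place its activity elsewhere, which would matter if we were describing the process in general. But the chemistry will use this same batch, so any peculiarity is shared by what we assay and what we analyse. Batch variation contributes no error to this decision. Provided we mix the slurry well before dividing it, our replicates capture the relevant variation from sampling, fractionation and assay.

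We should also consider that the remainder is frozen, which could release cell material into the supernatant. To change our choice, freezing would have to move or destroy a substantial share of the leading fraction's activity. Lactobacilli have thick walls that largely stay intact through one freeze and thaw, even when viability falls, and likely stimulants such as peptidoglycan, lipoteichoic acid and polysaccharides tolerate freezing well. We would expect a small shift, important only in a near tie.

Finally, the workup will lose some material on the membrane, and sonication will not release everything. Those effects help define the fractions, however, and will recur when we prepare the chemistry sample the same way. Dosing at equal ferment equivalents keeps the comparison tied to what each fraction delivers from the same amount of ferment.

So each mean should be a fair estimate of that fraction's activity at the tested dose in the material being sent, within workup and assay scatter. We can choose the fraction with the clearest IL-6 and TNF-α response above the controls at preserved viability, and prepare it identically from the frozen remainder. Independent fermentations become necessary only when we claim that the result holds across batches.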